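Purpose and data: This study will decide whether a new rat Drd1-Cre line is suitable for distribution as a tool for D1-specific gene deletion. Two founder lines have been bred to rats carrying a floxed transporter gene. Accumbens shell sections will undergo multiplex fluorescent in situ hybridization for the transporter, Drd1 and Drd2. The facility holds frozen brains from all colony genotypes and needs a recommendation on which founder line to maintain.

Judge each founder line by measuring both neuron types against Cre-negative littermates, with germline-null tissue defining background. D2 neurons in conditional animals will not serve as the reference. In mice, GENSAT Drd1-Cre can eliminate a floxed transcript from most shell D2 neurons despite little adult receptor overlap. That evidence is narrow and may not extend to rats, so each line will be tested directly.

All genotypes will be hybridized together. Probe boundaries will be mapped against the deletion, and RT-PCR across it will check for shortened transcripts. Dot and intensity thresholds will be locked using control and null sections before blind scoring, since permissive scoring can label about one null cell in five.

The primary outcome, calculated from positive fractions for each cell type, is retention: (conditional − null)/(control − null).

A line will qualify if retention approaches zero in D1 cells and 100% in D2 cells. Loss in both will disqualify it for D1-specific claims, without establishing the mechanism. Approval will cover only this allele and region.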